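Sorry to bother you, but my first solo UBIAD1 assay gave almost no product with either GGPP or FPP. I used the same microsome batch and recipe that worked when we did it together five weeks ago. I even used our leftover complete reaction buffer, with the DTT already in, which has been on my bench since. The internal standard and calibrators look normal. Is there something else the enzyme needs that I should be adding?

My best bet is that it just needs fresh DTT. UBIAD1 prenylates the reduced form of menadione, menadiol, and the DTT is there to generate it. After five weeks in buffer at room temperature, most of it will have oxidised. That would knock out both the GGPP and FPP reactions while leaving your internal standard and calibrators normal.

Make new buffer without DTT, check the pH, and add freshly dissolved DTT at the recipe's concentration just before you start. A 1 M stock is 154 mg made up to 1 mL in water. Keep it in single-use aliquots at −20 °C.

Before repeating the whole experiment, run these in duplicate with GGPP and a newly thawed microsome aliquot:

- Use the old buffer as it is, to reproduce the failure.
- Use the old buffer plus fresh DTT. Recovery here confirms the cause.
- Use new buffer plus fresh DTT. If only this works, the old buffer has another problem, such as pH drift or microbial growth.
- Use new buffer and DTT with boiled microsomes, to show your background.

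If fresh buffer doesn't rescue it, check these in order:

- The microsomes may have suffered from thawing and refreezing. Try an untouched aliquot from −80 °C, thawed on ice and gently resuspended, ideally beside a batch that worked recently.
- The menadione may have degraded, as it is light sensitive and common to both reactions. Make a fresh stock in your usual solvent and keep it in an amber tube.
- The GGPP and FPP are less likely to have failed together, but try new aliquots if both were left out or repeatedly thawed.

Keep the reactions and extracts out of bright light too, since the products are also light sensitive. And it's no bother. This is an easy one to get caught by, because the buffer looks exactly the same after the DTT has gone.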